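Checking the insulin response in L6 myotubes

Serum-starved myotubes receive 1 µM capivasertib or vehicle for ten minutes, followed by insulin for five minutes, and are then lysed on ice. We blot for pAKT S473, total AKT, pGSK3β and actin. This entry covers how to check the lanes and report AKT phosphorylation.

1. Check the exposure time. ATP-competitive inhibitors can lower total AKT over many hours, as with 25–50 µM capivasertib for a day. Fifteen minutes at 1 µM should leave its abundance essentially unchanged.
2. Expect similar total AKT and actin across lanes. Investigate a weak lane for loading or transfer faults, since drug-induced loss is implausible here.
3. Report pAKT/total AKT relative to vehicle as usual, because the denominator is stable.
4. Confirm inhibition by reduced pGSK3β/actin, because drug-bound AKT can be phosphorylated yet inactive.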